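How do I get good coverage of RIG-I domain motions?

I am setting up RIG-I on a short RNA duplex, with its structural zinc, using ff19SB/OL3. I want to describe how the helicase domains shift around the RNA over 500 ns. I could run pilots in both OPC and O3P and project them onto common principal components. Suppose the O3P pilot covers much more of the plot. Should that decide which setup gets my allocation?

Best answer: Most people would pick the broader cloud, and here that can select a protein that is coming apart. In folded RNA-protein complexes, O3P with ff19SB/OL3 raises protein mobility and disorganizes some proteins over hundreds of nanoseconds, starting from long loops and termini. The projection widens along with the damage.

Fixed-charge water preserves protein structure better, and RIG-I keeps its overall fold in OPC for 500 ns. That does not guarantee later stability. In microsecond runs OPC disrupts some intricate RNA folds and the L1 stalk interface, although simpler RNAs are little affected.

Build matched ff14SB/OL3 replicas in SPC/E, and plot native protein, interface and RNA tertiary contacts against time for both setups. Recurring, persistent loss that SPC/E lacks is probable damage, so view those frames. Watch the zinc too, since it often escapes from unrestrained sites even in fixed-charge water. If it leaves, try restraints in a short run and check that the site holds.

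Spend the allocation on OPC and its SPC/E reference, using matching ions, constant pressure, 310 K and 4 fs steps with hydrogen mass repartitioning.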